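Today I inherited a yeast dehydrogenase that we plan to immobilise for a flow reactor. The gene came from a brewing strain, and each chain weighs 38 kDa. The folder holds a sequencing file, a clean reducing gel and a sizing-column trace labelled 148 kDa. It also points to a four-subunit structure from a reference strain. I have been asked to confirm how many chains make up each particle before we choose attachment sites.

Dividing 148 by 38 gives nearly four, which is tempting. But the column senses how large a particle is in solution, dilutes it along the way and blends rapidly exchanging forms. I should allow about a quarter either way for calibration alone. Six chains that pack tightly or partly separate could pass for four, and the structure may describe a slightly different protein.

So I will start with the sequencing file and compare it with the crystallised construct, looking hardest at cysteines. A single extra one could change the assembly. The existing gel cannot reveal disulfides, so I need lanes with and without reductant. If a 76 kDa band appears only without it, I will compare native masses with and without DTT, or make a variant lacking that cysteine.

Most of my effort belongs in weighing the particles: are they 152 kDa, 228 kDa or a mixture? Mass photometry near 100 nM should tolerate our reactor buffer, although the monomer sits at its detection limit. Native mass spectrometry will cover about 0.2–40 µM, but needs volatile buffer and gives only relative abundances. Light scattering on the column is my fallback, remembering that it averages anything unresolved.

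I will read several dilutions immediately and again later. If the proportions move, I have an equilibrium, and for a monomer–dimer step I can fit Kd = [monomer]²/[dimer]. If several forms persist in unchanged proportions, I will suspect covalent or kinetic trapping.

Should we collect X-ray scattering, I will fit whole curves as mixtures, including assemblies absent from the crystal, since forward scattering gives only an average. AlphaFold Multimer, run at several copy numbers, can suggest candidates but may overlook a cysteine's effect.

Once the methods agree at similar concentrations, I will list each species with variant, buffer, concentration and redox state. It may well be a plain tetramer. Until then, my note says "apparent mass 148 kDa, stoichiometry provisional".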